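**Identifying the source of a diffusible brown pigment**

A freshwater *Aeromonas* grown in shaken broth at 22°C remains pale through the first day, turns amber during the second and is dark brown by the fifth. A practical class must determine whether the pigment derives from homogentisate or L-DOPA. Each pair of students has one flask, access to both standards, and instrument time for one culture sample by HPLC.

Take the sample when browning first becomes visible against uninoculated broth, then remove the cells, acidify and freeze it at once. Do not wait for a convincing brown. Pigment continues to develop after most free homogentisate has disappeared, and a delay of half a day may leave little to detect. A late sample containing only L-DOPA therefore does not exclude pyomelanin. Follow the flask's colour, because the hour of onset varies with conditions. The exact peak is poorly established, so a class should check it by sampling a shared flask at least every 12 h.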